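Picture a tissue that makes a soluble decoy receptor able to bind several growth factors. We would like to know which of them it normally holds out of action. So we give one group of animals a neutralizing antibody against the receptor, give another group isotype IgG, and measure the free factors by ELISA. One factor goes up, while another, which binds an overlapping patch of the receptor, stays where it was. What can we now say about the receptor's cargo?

We can say very little about the second factor yet. Ignoring turnover, each rise is roughly the bound pool times the fraction the antibody displaces. A large pool with no displacement gives no rise, and an antibody can free one ligand while leaving its neighbor bound, even at overlapping sites. The evidence for this is narrow, coming from one antibody on immobilized receptor, so you must check your own combination.

The step that matters most is to challenge preformed complexes, one ligand at a time. Coat a plate with recombinant receptor, block it, and load the ligand, starting at 2 ng/ml for two hours at room temperature. The ligand goes first because the reverse order tests only prevention of binding. Next, incubate for about six hours with ligand alone, ligand plus isotype, or ligand plus antibody. Hold the ligand concentration constant and titrate the antibody around the expected tissue exposure. Wash, then detect with biotinylated anti-ligand antibody and streptavidin-HRP, making sure the signal is clear and unsaturated. After background subtraction, the fraction displaced is 1 − (antibody signal / isotype signal).

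Then check each ELISA. Antibody spiked into the standards should leave the curve unchanged. Excess receptor should push the signal toward background, leaving a free fraction of about Kd / (Kd + R), where R is the molar concentration of receptor sites. Neither check demonstrates release.

Now return to your animals. Displacement with a rise supports sequestration, though it does not size the pool. Displacement without a rise suggests a small pool or fast clearance. Without demonstrated displacement, a flat level is inconclusive, and you need a validated displacer, a direct measurement of complexes, or receptor depletion. Knockdown aimed at the soluble isoform's unique region has the added benefit of separating it from any membrane form.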